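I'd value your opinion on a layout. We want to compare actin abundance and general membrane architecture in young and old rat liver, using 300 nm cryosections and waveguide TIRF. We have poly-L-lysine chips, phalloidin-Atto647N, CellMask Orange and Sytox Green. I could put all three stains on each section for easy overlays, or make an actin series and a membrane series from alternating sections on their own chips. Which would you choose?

An overlay is only useful if each label behaves in the mixture as it does alone. That isn't guaranteed, and any deposit that a mixture leaves on the support is especially visible when the light penetrates only about 150 nm.

Here the troublesome partners are phalloidin and CellMask. Together they leave dense bright spots of actin label on the waveguide, for reasons not yet understood. These would add to your actin measurement by an unknown amount, and could obscure or imitate an effect of age. It isn't a quirk of Atto647N, since phalloidin alone is free of them and the Atto565 version suffers too.

Choose the alternating series. You give up fine colocalization, which your question doesn't need. Stain the actin chips with phalloidin at about 1:100 and the membrane chips with CellMask at 1:2,000, for 15 minutes in PBS, keeping their liquids apart. Sytox Green combines cleanly with phalloidin, so use it on both at 1:500 for 10 minutes to match the sections. Finally, CellMask binds the chip as well as the liver. Bleach each membrane chip through its waveguide, and start recording once the off-tissue signal has flattened out.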